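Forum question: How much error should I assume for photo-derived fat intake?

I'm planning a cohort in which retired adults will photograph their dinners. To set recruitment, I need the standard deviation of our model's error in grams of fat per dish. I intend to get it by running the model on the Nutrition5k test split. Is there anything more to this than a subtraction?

Best answer: Most people would subtract the published fat values and take the standard deviation. That exaggerates your error. Fewer than one in a hundred Nutrition5k test dishes have grossly overstated weights, but variance squares their residuals, widening fat agreement limits as much as tenfold.

First look for impossible totals, odd ingredient weights and ingredients that don't add up to the dish mass. Fix gross errors using the photographs, never residual size alone, then recompute mass and nutrients. Showing both scores, with the number of edits, keeps your work comparable. Plan recruitment with the corrected standard deviation.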